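A protein analyst might assume that overnight digestion is thorough. For protein aggregated on silica beads, however, a night at room temperature identifies fewer proteins than brief heating with heat-stable enzyme, possibly because unheated aggregates remain inaccessible.

Embryologists meet something similar when RNA probes miss weak facial expression in whole mouse embryos, although frozen sections show it. Dense tissue possibly excludes the probe. Both methods undercount material that the reagent must work its way into.

**Worked case**

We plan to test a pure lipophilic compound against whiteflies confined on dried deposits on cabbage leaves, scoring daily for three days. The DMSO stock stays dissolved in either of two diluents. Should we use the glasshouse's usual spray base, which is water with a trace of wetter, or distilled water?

Once again, the agent must get past a resistant surface, and whatever fails to pass goes unmeasured. Insect wax takes the place of aggregate and tissue, while leaf wax adds a difficulty by making water bead. An active compound could be rejected as weak.

Prefer the spray base, provided its composition is defined. Heat and sectioning have no use here, but in citrus psyllids nonionic surfactant can reveal activity that dissolving alone does not, probably through spreading and uptake. Make the base with 0.01% Tween-80, and match DMSO at about 0.1% in all doses and controls. Benefit and tolerance in whiteflies need confirming, so before increasing any dose, compare it in both diluents, each against its own control.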